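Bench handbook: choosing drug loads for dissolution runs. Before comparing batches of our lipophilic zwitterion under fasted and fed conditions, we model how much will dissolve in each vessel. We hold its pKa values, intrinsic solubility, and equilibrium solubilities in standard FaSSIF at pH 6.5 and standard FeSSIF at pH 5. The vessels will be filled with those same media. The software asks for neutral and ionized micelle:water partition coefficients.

1. Fit the coefficients directly to the standard solubilities you already hold, because they describe the fluids being modelled. Trouble arises when such coefficients are used to predict solubility-limited absorption in the intestine. Fatty acids there may lower a lipophilic zwitterion's fasted solubility, which warrants a separate fit in media containing oleic acid and cholesterol. These vessels contain the original media, so that mismatch is absent and supplements are unnecessary.
2. Use S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), which lets the two forms partition differently. S0 and Si are the neutral and ionized aqueous solubilities at each pH, and Kn and Ki are their coefficients. W is 55.6 M, and the bile salt concentration B is 0.003 M for FaSSIF or 0.015 M for FeSSIF.
3. Confirm that the software reproduces both measurements, since this catches entry errors.
4. Multiply solubility by vessel volume to find the capacity, and load no more than a third of that if you need sink conditions.
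5. Record the final pH, because drift can change ionization and therefore solubility.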